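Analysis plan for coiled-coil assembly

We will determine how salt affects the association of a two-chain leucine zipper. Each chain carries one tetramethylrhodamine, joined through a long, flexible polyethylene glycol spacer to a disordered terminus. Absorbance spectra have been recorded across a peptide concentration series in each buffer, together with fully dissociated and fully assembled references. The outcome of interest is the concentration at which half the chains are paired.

Rhodamine stacking can misreport proximity when short attachments on a rigid structure stop neighboring dyes from aligning. Our dyes turn freely on long spacers at disordered ends, so we will read increased stacking conventionally, as increased association.

We will subtract buffer, divide A520 by chain concentration and path length to obtain ε, and calculate the paired fraction as (ε − εfree)/(εassembled − εfree) using the references. A monomer–dimer fit will give the midpoint for each buffer. Midpoints will be reported for the labeled peptide, since dye contact can itself favor pairing.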